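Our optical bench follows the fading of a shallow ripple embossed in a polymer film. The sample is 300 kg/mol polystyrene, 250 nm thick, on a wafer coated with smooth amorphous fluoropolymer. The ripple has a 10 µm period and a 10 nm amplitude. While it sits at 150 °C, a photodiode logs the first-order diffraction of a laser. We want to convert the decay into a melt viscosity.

Such a signal fades because capillary pressure pushes melt from crests to troughs, and diffracted intensity follows the amplitude squared. The melt moves both by shearing and by sliding, so

∂h/∂t = −(v/3)∂/∂x[(h³ + 3bh²)∂³h/∂x³],

where v is surface tension over viscosity and b is slip length. Substituting a small sinusoid of wavenumber q on thickness h₀ gives the amplitude decay rate

Γ = (v/3)h₀³q⁴(1 + 3b/h₀).

Intensity decays at 2Γ. The curve is exponential whatever b is, so a clean fit cannot expose sliding.

Gentle flow reduces slip well below dewetting values, yet polystyrene above roughly 100 kg/mol keeps b ≈ 300–350 nm on this coating. That plateau is of the order of monomer size times monomers per entanglement, whereas tens of nanometres describes short chains. The bracket is therefore about 5, and omitting it returns a fifth of the viscosity.

Heat an identical ripple on bare silicon alongside, and obtain v there with b = 0. Then b = (h₀/3)(Γcoated/Γsilicon − 1). The plateau value comes from steps, so confirm it for ripples using a second thickness.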